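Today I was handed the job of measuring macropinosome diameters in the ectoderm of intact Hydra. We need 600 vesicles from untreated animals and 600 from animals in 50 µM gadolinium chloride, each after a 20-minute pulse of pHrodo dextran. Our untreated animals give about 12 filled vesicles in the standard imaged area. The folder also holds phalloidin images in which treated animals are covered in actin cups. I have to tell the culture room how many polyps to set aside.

The controls are easy, since 600 divided by 12 is 50 animals. My instinct is to request fewer for gadolinium, but what do those images actually count? Phalloidin shows cups, and I need closed vesicles. Cup number is initiation rate times lifetime, while vesicle production is initiation rate times the fraction that close. Cups that linger or abort could crowd the surface and deliver nothing extra.

Indeed, this dose and pulse give no detectable rise in filled macropinosomes in intact Hydra. The evidence is thin enough to allow a modest change, and the reason is unresolved. Still, if I assumed a fourfold gain, I would finish with about 150 vesicles.

So I will request 50 animals per group. I will lower that only if a dextran pilot shows a gain across at least three independent preparations of about ten animals per condition, with animals nested within preparations. That means pulsing both groups together, washing, relaxing them in 2% urethane and imaging at once, because urethane is cytotoxic. I will also count vesicles in the first treated batch.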